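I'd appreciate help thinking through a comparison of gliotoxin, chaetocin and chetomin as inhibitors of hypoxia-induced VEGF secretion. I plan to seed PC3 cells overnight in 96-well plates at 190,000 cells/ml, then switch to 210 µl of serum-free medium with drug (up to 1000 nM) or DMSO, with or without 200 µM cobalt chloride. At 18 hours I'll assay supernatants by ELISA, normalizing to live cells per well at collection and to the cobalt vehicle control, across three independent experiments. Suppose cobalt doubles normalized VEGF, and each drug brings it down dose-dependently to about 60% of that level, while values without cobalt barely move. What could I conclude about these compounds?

I first wonder whether the drugs simply leave fewer working cells, since these reactive disulfides can be toxic and serum-free medium leaves more drug unbound. But VEGF is normalized to live cells, and general poisoning should also lower secretion without cobalt, which barely moves. Cells that secreted and then died or detached would tend to raise the normalized value. Toxicity is therefore an unlikely source of a selective 40% fall.

Could the drugs just remove the stimulus? Their reduced thiols can bind metals, but at most 1 µM drug faces 200 µM cobalt, so they could sequester only around 1%. Conversely, cobalt binding or adsorption to plastic could reduce available drug, shifting apparent potency without creating inhibition.

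I also consider whether the readout is distorted. DMSO, serum withdrawal and the plate surface are shared with the controls. If the drugs damaged VEGF, disturbed the ELISA or reacted with a viability dye enough to explain the drop, I'd expect that to show without cobalt too.

I would conclude that all three compounds dose-dependently inhibit cobalt-induced VEGF secretion in PC3 cells while largely sparing basal secretion. With baseline at 1, cobalt gives 2 and the drugs bring it to about 1.2, removing roughly 80% of the induced increment. That fits their known disruption of HIF-1α binding to p300, although this experiment doesn't establish the mechanism, and I'd describe the stimulus as a chemical hypoxia mimic. Ranking their potency requires the dose curves, since similar maximal effects needn't mean equal potency.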